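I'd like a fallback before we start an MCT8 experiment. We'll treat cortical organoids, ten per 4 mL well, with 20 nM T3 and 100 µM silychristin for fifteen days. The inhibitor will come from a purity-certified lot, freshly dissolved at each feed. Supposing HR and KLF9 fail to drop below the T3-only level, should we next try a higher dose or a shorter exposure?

Most people would suspect a spoiled stock, but certified material dissolved afresh makes that unlikely. I'm more concerned that both fallbacks adjust the treatment while trusting an indirect readout. An output shaped by many processes can conceal an effective block, leaving you optimising something that already works.

Your transcripts can actually exceed the T3-only level after chronic silychristin, just as after deiodinase inhibition, and the cause is unknown. More drug would risk toxicity, while 48–72 hour exposures give flat or inconsistent changes.

Change the measurement, since blockade needn't lower these genes. Include organoid-free T3 wells from the outset, and save medium 48 hours after the last complete feed. Use LC-MS/MS to find the fraction of T3 removed relative to those wells. A fall from around 80% to something like 40%, depending on the line, indicates inhibition if organoid size and apoptosis are unchanged. Measure 3,3′-T2 and 3′-T1 in the same samples. A balance like that with T3 alone points towards transport, while T2 making up over 90% of the two points towards deiodinase inhibition.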